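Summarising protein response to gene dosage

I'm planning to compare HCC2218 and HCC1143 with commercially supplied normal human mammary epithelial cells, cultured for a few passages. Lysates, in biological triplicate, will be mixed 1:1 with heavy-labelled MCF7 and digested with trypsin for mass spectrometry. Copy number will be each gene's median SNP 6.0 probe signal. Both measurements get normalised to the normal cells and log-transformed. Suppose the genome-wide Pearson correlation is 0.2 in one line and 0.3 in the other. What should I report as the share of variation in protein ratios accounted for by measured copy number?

The quantity I need is the share of variance explained by a straight-line fit, which is the square of the Pearson correlation. Before squaring, I want to be sure that the ratios mean what they appear to. The heavy MCF7 is a common standard, so it cancels when each cancer line is divided by the normal cells. The normal cells remain in both measurements, which makes me wonder whether they could carry gains or losses of their own.

If they did, a shared denominator could put matching shifts into the DNA and protein ratios. To matter genome-wide, though, the changes would have to cover substantial regions in a large fraction of the reference cells, enough to compete with the extensive rearrangements in the cancer lines. Normal mammary epithelial cells grown for a few passages are generally diploid, with abnormalities mainly emerging after prolonged culture. Occasional abnormal cells would be averaged away, so I don't expect this to shift the answer.

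I also wonder about noise in the array signals and protein ratios, which pulls correlations towards zero. That could make the underlying dosage relationship somewhat stronger than it looks. However, even if noise halved the explained variance, the corrected shares would be only 8% and 18%. The question also concerns measured copy number, so no correction is called for.

I would therefore report that measured copy number accounts for about 4% of the variance in log protein ratios in the line with r = 0.2, and about 9% in the line with r = 0.3. The remaining 96% and 91% include other regulation, differences in cell state, measurement error and any nonlinear dosage response. These are genome-wide figures, and they are compatible with individual amplified genes having strongly raised protein levels.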